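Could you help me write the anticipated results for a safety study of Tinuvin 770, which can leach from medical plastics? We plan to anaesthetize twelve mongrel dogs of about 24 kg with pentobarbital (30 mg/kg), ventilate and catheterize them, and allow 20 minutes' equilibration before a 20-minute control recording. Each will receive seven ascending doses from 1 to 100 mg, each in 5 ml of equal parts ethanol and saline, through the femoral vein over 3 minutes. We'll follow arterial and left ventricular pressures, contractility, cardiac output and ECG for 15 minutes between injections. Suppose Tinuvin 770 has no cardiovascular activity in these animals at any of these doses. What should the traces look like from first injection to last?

The traces should stay close to the control recording from first injection to last. Expect sinus rhythm and broadly steady arterial and ventricular pressures, contractility and cardiac output, with no steps that track the rise from 1 to 100 mg. Heart rate will probably be high throughout under pentobarbital, and some slow drift is normal over two hours.

With the compound inactive, what remains is the vehicle, and enough ethanol can depress the heart. Each injection contains about 2 g, or 0.08 g/kg. Delivered over three minutes into a cardiac output of roughly 2.5 to 3 litres per minute, that briefly adds around 25 mg/dl to the blood. All seven total under 0.6 g/kg, leaving roughly 50 to 70 mg/dl after distribution and metabolism. Substantial cardiac depression or rhythm disturbance generally needs considerably higher levels, so ethanol should contribute at most small transients during injection and a slight late easing of contractility. The 35 ml total volume is also trivial against about two litres of blood.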